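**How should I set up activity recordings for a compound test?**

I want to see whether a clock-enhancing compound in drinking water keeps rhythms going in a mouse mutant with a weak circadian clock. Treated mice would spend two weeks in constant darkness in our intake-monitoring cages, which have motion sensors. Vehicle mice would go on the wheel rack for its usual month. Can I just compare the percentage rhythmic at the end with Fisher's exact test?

With that layout, an inactive compound could look protective. Treatment is tied to both the instrument and the time spent in darkness, and Fisher's test cannot separate them.

The warning comes from one line lacking Bmal1 in AVP neurons. Most of those mice lose their measurable wheel rhythm about 10 to 20 days after the lights go off, whereas most seem to preserve a weak one on motion sensors. It isn't settled whether the assay is responsible or whether cohorts and scoring windows are. Results also depend on the lab, and your mutant may not fade at all.

Find out by recording untreated mutants and control littermates with and without wheels for five weeks, with sensors on every cage. Score identical early and late windows.

For the compound test, randomize drug and vehicle within one cage type, match prior lighting, and record about four weeks. Classify every mouse from its last seven days, checking fourteen as well because short windows can overlook weak rhythms. Apply Fisher's test to those matched groups.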